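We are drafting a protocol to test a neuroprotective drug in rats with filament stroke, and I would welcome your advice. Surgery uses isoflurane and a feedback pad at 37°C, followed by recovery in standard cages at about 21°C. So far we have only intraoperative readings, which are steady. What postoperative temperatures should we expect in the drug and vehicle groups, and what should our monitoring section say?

Most people would predict 37°C rising toward 39°C with stroke fever, and schedule a rectal check at two hours. That plan can miss the largest early change. Isoflurane promotes heat loss and reduces heat production, and regulation remains impaired after the gas clears.

Expect even vehicle animals to reach roughly 34.5°C about 45 minutes after waking, then rewarm over several hours. Fever is no dependable counterweight. It can occur with hypothalamic injury, but hypertensive rats may stay around 37–38°C after occlusion despite warming. Direct evidence for the dip comes from animals without stroke, so verify it locally.

Write these steps into the protocol. Pilot sham and stroke recovery with implanted loggers reading every five minutes, and measure the air beside the cages. Rest each cage half on a 37°C mat for about six hours. Keep recording for 24 hours and prolong warming if temperatures slip. Report each rat's lowest temperature, its timing, and time under 36°C. Equal groups can be equally cold, so confirm any drug benefit at measured normal temperature.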